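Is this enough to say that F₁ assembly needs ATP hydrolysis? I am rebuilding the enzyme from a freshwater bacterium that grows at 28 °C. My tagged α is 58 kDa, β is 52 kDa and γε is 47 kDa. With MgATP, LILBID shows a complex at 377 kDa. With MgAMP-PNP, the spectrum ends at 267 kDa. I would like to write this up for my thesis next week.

Not yet, because you have only shown that AMP-PNP behaves differently from ATP. An F₁ that assembles fully with ADP or ATPγS can still top out at α₂β₂γε with AMP-PNP. The last αβ pair seems much fussier about the nucleotide site than the first two. Changing the catalytic arginine of α to glutamine can have the same effect, so each ligand or mutant needs its own test.

The decisive experiment is to run ADP and ATPγS beside your two conditions and a nucleotide-free blank. Use a 3:3:1 ratio of α:β:γε and 2 mM each of nucleotide and MgCl₂, and incubate for an hour at 4 °C. If ADP gives the whole ring, assembly does not require ATP hydrolysis.

Before measuring, write out γε plus n pairs. Yours is 47 + 110n, or 157, 267 and 377 kDa. Divide each by charges one through five, and mark the versions without ε too, as it falls off easily.

Keep the desorption soft, and leave magnesium and nucleotide in your ammonium acetate. You would get prettier peaks by diluting them, but you would lose complexes. Then record the highest n for each tube. A missing 377 only counts when the ATP tube shows it with the same settings.

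Back up any absence on a size-exclusion column, since weakened dimers, for example, can survive there while barely showing in spectra. Binding of added δ is another sign of a complete ring. Also assay ATPase activity against enzyme assembled in cells. Yours might reach only about one percent of that or less, though partial assembly blurs the figure.

Labs have had mixed results here, so see what your own enzyme does. Even if the pattern holds, write "no complete ring was detected with AMP-PNP", because a very fragile ring would give the same spectrum.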